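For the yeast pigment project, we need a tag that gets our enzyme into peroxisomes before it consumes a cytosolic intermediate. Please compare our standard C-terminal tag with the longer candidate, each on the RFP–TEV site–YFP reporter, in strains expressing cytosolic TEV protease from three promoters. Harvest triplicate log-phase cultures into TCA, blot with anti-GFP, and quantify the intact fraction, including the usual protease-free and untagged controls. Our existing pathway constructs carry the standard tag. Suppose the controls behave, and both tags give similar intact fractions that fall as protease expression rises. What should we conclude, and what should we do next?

A blot shows whether the reporter was cut, so I should ask whether it also shows where. Reading intact protein as imported protein requires the peroxisome to be free of protease. Yet this organelle accepts folded cargo with partners attached, and TEV binds this cargo. If some enters, imported reporter could go on being cleaved before harvest. Two quite different tags might then give similar bands that weaken as protease rises, with every control looking normal. I can't tell from these data whether that happened, so I would conclude that TEV is active and the ranking remains unresolved.

The reporter already offers a better readout, since RFP reaches the peroxisome only while attached to the tag and stays there if cut later. Next I'll image both sets of strains, identify peroxisomes by YFP, and compare peroxisomal with cytosolic RFP at matched protease expression. Brightness ratios can rank the tags, although absolute fractions need weighting by compartment volume. I'll reclone if the longer tag clearly puts more RFP inside.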